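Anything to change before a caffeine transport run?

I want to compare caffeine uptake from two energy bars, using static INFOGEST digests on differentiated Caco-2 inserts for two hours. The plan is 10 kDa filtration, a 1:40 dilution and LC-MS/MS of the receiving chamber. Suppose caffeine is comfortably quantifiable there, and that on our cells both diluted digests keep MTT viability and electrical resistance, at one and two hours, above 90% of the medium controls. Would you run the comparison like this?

Yes, I would keep your preparation as it is.

The case to worry about is a 10 kDa INFOGEST filtrate diluted only 1:10. That lowers Caco-2 transepithelial electrical resistance (TEER) within 2–4 hours, usually without an alarming MTT result, so leakage can pass for uptake. A 3 kDa filter is the default there. Labs differ in what they see, which is why the check has to be made with your own cells and digests.

You are working at 1:40, with measurable caffeine, and your digests meet the viability and resistance requirements both midway and at the end. Under those conditions 10 kDa is enough. Changing the membrane would give you a new recovery question without any barrier problem to solve.

For the run itself, I would do the following.

1. Digest the two bars and a water blank, handling them identically.
2. Centrifuge for 10 minutes at 4,500 × g and 4°C, then put the supernatants through your 10 kDa units as you normally do. Compare caffeine before and after so that you know the recovery.
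3. Sterile-filter at 0.22 µm and make the 1:40 dilution in DMEM lacking serum and phenol red.
4. Wash the test inserts and medium-only controls in the same way, take baseline resistance, and dose replicate wells.
5. Read resistance again at one and two hours, collect your caffeine samples, and finish with MTT. A steep fall in the controls means that handling needs attention first.
6. Express each later resistance as a fraction of that well's baseline and divide by the equivalent control fraction. Accept wells with both results and viability at 80% of control or better.
7. Divide the amount of caffeine in the receiving chamber by the amount applied, and compare the bars across independent digests.

A new food, longer exposure or stronger dose would need its own check. For these two bars, go ahead with 10 kDa and 1:40.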